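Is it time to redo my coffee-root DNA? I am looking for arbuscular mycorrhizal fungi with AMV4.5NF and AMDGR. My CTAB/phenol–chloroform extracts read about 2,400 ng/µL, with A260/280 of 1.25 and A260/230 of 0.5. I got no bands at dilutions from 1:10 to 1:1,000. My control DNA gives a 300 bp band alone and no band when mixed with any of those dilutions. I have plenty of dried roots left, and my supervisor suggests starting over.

Yes, follow your supervisor's advice.

Re-extraction is premature when the only complaint is the spectrophotometer reading. Soil-kit DNA from coffee roots can amplify with ratios even lower than yours, since absorbing ultraviolet light and inhibiting polymerase are different properties. Such extracts deserve a PCR before anyone replaces them.

You have already done that test, and your control DNA stops amplifying when the extract is added. That demonstrates inhibition throughout your dilution range. Too little fungal DNA could not explain the loss of the control band, and further dilution risks losing whatever target you have.

Grind about 250 mg of fine roots in liquid nitrogen and use a bead-beating soil column kit with an inhibitor-removal filter. Add extra buffer if the dry powder soaks it up. I would not count on simply adding PVP to the CTAB. Dilute the new extracts to a nominal 20 ng/µL and repeat the PCR with positive and no-template controls, whatever their ratios. Until then, record these samples as undetermined, because inhibited reactions cannot show that the fungi are absent.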